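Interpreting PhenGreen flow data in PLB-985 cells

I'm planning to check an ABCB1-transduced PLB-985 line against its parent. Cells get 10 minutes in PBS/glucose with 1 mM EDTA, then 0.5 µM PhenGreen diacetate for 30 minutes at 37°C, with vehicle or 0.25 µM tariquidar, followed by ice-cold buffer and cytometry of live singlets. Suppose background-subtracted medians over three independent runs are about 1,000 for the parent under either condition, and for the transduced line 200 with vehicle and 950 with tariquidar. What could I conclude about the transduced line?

You could conclude that the transduced line has strong, tariquidar-sensitive efflux, as expected of functional ABCB1, and that the parent has none detectable in this assay.

The transduced cells accumulate only a fifth of the parental signal, and tariquidar raises that nearly fivefold, to 95% of the parent's. Expressed as an activity factor, (inhibited − vehicle)/inhibited, this is about 0.79 for the transduced line and zero for the parent.

PhenGreen diacetate has to be cleaved before it fluoresces, so a line with less esterase activity could also look dim. However, those cells would stay dim when the pump was blocked. Yours reach 950 against 1,000, leaving only about 5% for any net difference in cleavage, uptake or metal quenching. The parent's unchanged signal also shows that tariquidar does not brighten cells by itself.

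Since the inhibitor-sensitive difference appears with ABCB1 transduction and holds over three runs, you can report that the introduced transporter is active and that 0.25 µM tariquidar almost completely reverses its effect on dye accumulation.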